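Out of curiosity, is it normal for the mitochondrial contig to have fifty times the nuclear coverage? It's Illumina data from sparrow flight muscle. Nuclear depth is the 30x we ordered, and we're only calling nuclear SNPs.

Yes, that's normal. Flight muscle is packed with mitochondria, and 1,500x on a 17 kb genome is under 0.1% of your data. Keep the mitochondrial contig in the reference during mapping so its reads don't pile onto nuclear copies of mitochondrial DNA, then call SNPs on the nuclear contigs with your usual maximum depth filter.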